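What should a blank contain? I've been reading that water makes a poor one for fruit fly baits, because a lump of agar with no food in it gets far more visits too. The attraction is unexplained, but it evidently needs no recipe.

Pre-injection blood is similarly inadequate for vaccine work. T-cell diversity can drop just as far after the vector alone as after the full vaccine, possibly in response to other material in the preparation. Both blanks omit the packaging, and so flatter the contents.

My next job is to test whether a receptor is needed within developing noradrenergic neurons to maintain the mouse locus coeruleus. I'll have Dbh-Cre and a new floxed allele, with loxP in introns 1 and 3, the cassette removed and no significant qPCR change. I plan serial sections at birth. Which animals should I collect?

My packaging is two floxed copies in every cell. Cre;fl/+ would be my water or baseline sample, because its intact copy could conceal damage from the insertions. I might then call a missing nucleus a local effect when the whole mouse was deficient.

Cre-negative fl/fl is my agar, or empty vector. I need it because even an allele like mine can be practically null unrecombined, perhaps through misprocessed RNA. I'll collect fl/+ and fl/fl pups with and without Cre, and check earlier embryos for transcript and protein on neighbouring sections. I'll attribute the full loss to local deletion only if Cre-negative homozygotes keep both protein and nucleus.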